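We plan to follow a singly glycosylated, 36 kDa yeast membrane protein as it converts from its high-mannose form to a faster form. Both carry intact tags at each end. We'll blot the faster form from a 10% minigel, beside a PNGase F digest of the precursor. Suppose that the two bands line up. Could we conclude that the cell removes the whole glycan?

A reviewer's first thought would be proteolysis, which the two retained tags answer. Mine is that you would be inferring identity from a match. Agreement only excludes those alternatives that the method would have shown to be different. You can't work out which those are from weight, since fine differences in migration probably reflect detergent binding, shape and charge as well.

Your rival explanation is a glycan trimmed to its last sugar or so. If the minigel merges that with the bare protein, you would report complete removal when the cell only trims. On the other hand, declaring that no gel could see one sugar might discard real evidence.

Endo H gives you a way to decide. It leaves one GlcNAc, just 0.2 kDa, and in a membrane protein of about this size the product can run visibly above the PNGase F product. The evidence is qualitative and scant, and a short gel may show no gap. Digest portions of precursor completely with each enzyme, remembering nonionic detergent before PNGase F. Load untreated precursor, Endo H digest, PNGase F digest and your faster form in that order, aiming for narrow bands of similar strength.

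If the two digests coincide, your match can't distinguish one sugar from none, and you need a longer gel or mass spectrometry. If they separate on repeated runs and your form tracks the lower one, you can write that its mobility supports complete deglycosylation.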